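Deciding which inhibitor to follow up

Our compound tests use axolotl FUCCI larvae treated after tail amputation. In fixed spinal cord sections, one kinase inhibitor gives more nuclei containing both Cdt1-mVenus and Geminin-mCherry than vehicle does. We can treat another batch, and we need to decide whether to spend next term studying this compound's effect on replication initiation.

Both colors appear at G1/S and again from G2/M through mitosis, so the compound could affect either transition.

1. Repeat treatment with EdU until fixation, exceeding G2 plus M (normally about 9 hours), because brief pulses miss both groups.
2. Excluding mitoses, score unlabeled double-positives as G1/S, since they have yet to replicate, and labeled ones as G2/M. Pursue initiation if the excess is unlabeled.
3. Verify in each condition that mitoses are labeled and mVenus-only nuclei essentially are not. Drugs can prolong G2, and this approach has had mixed results elsewhere.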